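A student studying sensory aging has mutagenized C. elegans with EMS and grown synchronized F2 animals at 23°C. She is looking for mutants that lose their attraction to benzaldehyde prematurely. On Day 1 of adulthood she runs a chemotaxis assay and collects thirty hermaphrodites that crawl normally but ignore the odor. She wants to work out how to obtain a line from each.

Most people would put each worm on its own seeded plate to self, and the sperm supply shows why that is right. A hermaphrodite makes a fixed stock of sperm, and each fertilization spends one. By Day 4 few remain, so screens selecting that late need young males, helped by a one-day FUdR pulse at adult onset. These worms were collected on Day 1, with most of their stock unspent. They therefore need neither aid. Single them onto ordinary plates and retest their offspring, which will retain any homozygous mutation.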